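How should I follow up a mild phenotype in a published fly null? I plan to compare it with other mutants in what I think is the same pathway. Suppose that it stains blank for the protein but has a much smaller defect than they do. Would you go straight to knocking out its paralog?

Blank staining can come from flies that still make protein. The draper frameshift drpr^CR1 stains negative but keeps short isoforms, and the accepted null drpr^Δ5 gives similarly sized bands in adult heads. It isn't established that leftovers weaken phenotypes, but check your allele before blaming the paralog.

Blot your scored tissue beside wild type. Then compare homozygotes, wild type and the allele over a deficiency covering the gene. Worsening suggests residual activity. In that case, delete the coding region, verify that the protein is gone, and score that mutant first.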